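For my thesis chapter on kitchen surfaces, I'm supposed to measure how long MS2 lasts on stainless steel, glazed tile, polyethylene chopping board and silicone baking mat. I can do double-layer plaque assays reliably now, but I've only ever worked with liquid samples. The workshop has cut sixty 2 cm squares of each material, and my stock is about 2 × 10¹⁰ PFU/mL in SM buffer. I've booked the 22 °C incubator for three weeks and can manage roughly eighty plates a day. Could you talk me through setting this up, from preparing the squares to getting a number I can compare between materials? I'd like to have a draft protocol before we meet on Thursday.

Dry a known dose onto each square, harvest separate squares over time and compare decay rates in log₁₀ PFU per day. Use six squares per material for a pilot checking recovery, drop footprint (photographed beside a ruler) and overnight loss, leaving 54 for three staggered runs of six time points in triplicate.

- Wash with detergent, rinse well, soak in 70% ethanol and air dry, since autoclaving can warp polyethylene.
- Dilute the stock 1:20 in SM and spot 10 µL, giving 10⁷ PFU.
- Report PFU per wetted mm², since drops bead on silicone and polyethylene, and denser deposits can last longer. Identical drops suit a question about splashes. To compare materials apart from spreading, cover equal marked areas or, if the liquid retracts, scale concentration to footprint and report doses and drying times. Check density's effect with a tenfold lower dose on offcuts.
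- Hold squares in sealed boxes above saturated potassium carbonate (about 43% humidity), with a logger.
- Sample when just dry (time zero) and on days 1, 2, 4, 7 and 14, shortening this if the pilot loses over a log overnight.
- Vortex each square for one minute in a 50 mL tube containing 5 mL SM with 0.05% Tween 80. If recovery is below about 10%, try 3% beef extract.
- Plate 100 µL of three dilutions, plus an inoculum titre and blanks from offcuts. That's about 45 plates, so avoid overlapping sampling days.

Fit log₁₀ PFU per square against time for each run, then compare slopes by ANOVA, blocking by run. Report days per log lost with confidence intervals, or day 7 log reduction if the curves bend. Treat plaque-free samples as below detection (50 PFU per square, plated undiluted), never as zero.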